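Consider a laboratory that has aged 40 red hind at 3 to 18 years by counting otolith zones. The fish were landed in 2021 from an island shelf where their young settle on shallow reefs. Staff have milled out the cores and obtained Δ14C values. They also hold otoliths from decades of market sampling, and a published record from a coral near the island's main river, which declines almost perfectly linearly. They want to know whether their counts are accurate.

The market samples should supply the reference. A straight coral record shows only that one colony changed steadily, and its level may still exceed what fish record. Although freshwater can lower Δ14C, proximity to a river does not establish the direction of the difference. If the coral is 5‰ high and the decline is 2.3‰ annually, matching cores belong to fish about two years older than counted.

Choose 25 to 30 otoliths with known capture dates, spread over several sites and three decades. Mill about 0.2 mm deep along the ridges beside the sulcus, date this material to the middle of its formation, and fit a line with 95% prediction intervals. Compare its level and slope with the coral's over shared years.

Place each core at capture year − count + fractional spawning time + half the years sampled. Total the squared departures from the otolith line, then repeat with every age raised and lowered by one, two and three years. The counts are supported if unshifted ages fit best, though a one-year error may escape detection.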